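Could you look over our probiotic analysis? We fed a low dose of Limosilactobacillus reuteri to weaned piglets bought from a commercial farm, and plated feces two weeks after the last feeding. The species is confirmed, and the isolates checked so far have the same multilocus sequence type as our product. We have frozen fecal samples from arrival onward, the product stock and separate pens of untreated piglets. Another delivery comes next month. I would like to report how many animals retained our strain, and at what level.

First establish that those colonies came from your product. Piglets commonly carry L. reuteri, and distinct strains can share the few conserved genes used for sequence typing. If a resident keeps your probiotic out, its own colonies can make complete failure look like complete success.

1. Culture the arrival samples and save several isolates per piglet. Screen next month's delivery before dosing too, because one batch cannot vouch for another.
2. Analyze pens with carriers separately. Keep untreated animals from each delivery in their own pens and continue sampling them, since screening can miss carriage.
3. Compare the genomes of the product and the resident isolates. This step matters most, because you need an assay that tells them apart. Use whole-genome comparison itself, or validate a strain-specific PCR that detects the product and none of the residents.
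4. Apply that assay to randomly picked colonies from each treated piglet. The chance that n colonies miss a strain at frequency f is (1 − f)^n. Fourteen give about a 95% chance of finding a strain that makes up 20% of the population. Selective plates can reach rarer cells, provided you verify that residents cannot grow on them.
5. Confirm that untreated pens lack the product strain. Look for nonmatching isolates clustered by pen or delivery, which suggest prior carriage.
6. Report the proportion of piglets with confirmed product. Estimate each burden as total CFU per gram multiplied by the fraction of typed colonies that match.

I cannot tell you how often pig residents share your sequence type, but the arrival isolates let you check in your own animals. Until the finer typing is done, report L. reuteri of that sequence type with its origin unconfirmed. If the product failed in carriers, the same dose might still work in noncarriers.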